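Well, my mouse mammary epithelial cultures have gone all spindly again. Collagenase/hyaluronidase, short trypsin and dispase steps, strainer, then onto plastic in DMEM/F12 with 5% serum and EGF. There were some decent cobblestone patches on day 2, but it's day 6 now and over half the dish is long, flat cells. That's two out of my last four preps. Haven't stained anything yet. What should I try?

This is most likely fibroblast overgrowth. A little stromal carryover can take over by day 6 in 5% serum, and variable carryover would explain why only some preps fail. The other real possibility is that the epithelial cells are turning mesenchymal, which serum and plastic encourage.

Look at the current dish first. Spindly cells filling the gaps between sharply edged islands suggest fibroblasts, while islands loosening into elongated cells suggest an epithelial change. Then fix it and stain for keratins 8 and 14 plus vimentin. Keratin-negative, vimentin-positive cells are probably fibroblasts, whereas keratin-positive spindles are epithelial. Vimentin or smooth muscle actin alone won't settle it, because myoepithelial cells can express both.

For the next prep, I'd make these changes:

- Enrich the organoids before trypsin. Resuspend the digested pellet in 10 mL, pulse to about 450 g, brake after a few seconds, and remove the supernatant. Repeat three or four times, until a drop shows organoids with few single cells. This is the step most likely to help.
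- If plenty of stroma remains, preplate in serum-containing medium for 30 to 60 minutes and transfer whatever hasn't attached, since fibroblasts stick first.
- After overnight attachment, drop to 1 to 2% serum, with insulin at 5 µg/mL and EGF at 10 ng/mL.
- Seed densely, around 50,000 cells per cm², ideally on collagen I, because sparse epithelium loses its shape sooner.

If you have a spare dish with good islands, try rescuing it with 0.05% trypsin for one or two minutes under the microscope. Rinse away the spindly cells as they lift, then quench and refeed the islands.

Should the spindles prove epithelial, keep the low serum and collagen and try the TGF-beta receptor inhibitor A83-01 at 0.5 to 1 µM, provided you aren't studying that pathway. For cultures needed much beyond a week, I'd grow the organoids in Matrigel, where they keep their character better.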